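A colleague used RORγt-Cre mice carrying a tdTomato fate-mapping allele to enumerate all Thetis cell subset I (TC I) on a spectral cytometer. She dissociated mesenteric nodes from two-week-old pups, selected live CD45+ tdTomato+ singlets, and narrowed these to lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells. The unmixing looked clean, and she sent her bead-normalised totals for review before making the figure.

These totals need recalculating without the tdTomato requirement. TC I express RORγt so weakly that a direct reporter misses almost half in these nodes, and Cre fate mapping leaves most of those same cells unmarked. A permanent label helps only if recombination happened, and clean unmixing cannot reveal an absent label. She should retain her other gates, set NCAM1 against a fluorescence-minus-one control, and count the whole lineage-negative, CXCR6−, MHCII-high, NCAM1+ population. She can then repeat the bead normalisation and list the labelled and unlabelled proportions beside each total.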